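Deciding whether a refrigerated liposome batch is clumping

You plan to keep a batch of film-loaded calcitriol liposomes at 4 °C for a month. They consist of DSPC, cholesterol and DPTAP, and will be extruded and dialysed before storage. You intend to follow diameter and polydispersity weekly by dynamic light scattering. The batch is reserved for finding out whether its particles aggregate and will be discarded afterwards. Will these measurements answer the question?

Yes. Particle measurements mislead when they are taken as evidence that a batch contains its intended dose. DSPC liposomes with cholesterol and DPTAP or DSPG look acceptable while holding only about 2% of the calcitriol originally in the film. Batches meant for treating cells are therefore better made with DOPC, which holds about 60% with little shift in size or charge, and dosed from a drug assay.

This batch will be used only to follow aggregation. No dose is inferred from it, and light scattering measures the property in question. Follow the usual procedure.

1. Set your criteria beforehand. Decide what rise in mean diameter or polydispersity index will count as a change, allowing for the instrument's repeatability.
2. Take a baseline on the day dialysis ends. Dilute a sample in filtered storage buffer, let it reach the measurement temperature, and record at least three readings.
3. Divide the rest into sealed aliquots and refrigerate them together, so that sampling does not repeatedly warm the whole batch.
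4. Each week, inspect one aliquot for cloudiness or sediment, then invert it gently. Do not filter or sonicate the sample, since that could remove or break up aggregates.
5. Measure with the same dilution, buffer, temperature and settings as at baseline. Record mean diameter, polydispersity and the intensity distribution.
6. If a large-particle peak appears in just one reading, repeat with a fresh dilution in a clean cuvette to rule out dust.
7. Compare each time point with the baseline. A reproducible increase beyond your limits indicates aggregation or fusion, while steady readings without sediment indicate no detectable aggregation.

Leave the formulation as it is and run the weekly size measurements.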